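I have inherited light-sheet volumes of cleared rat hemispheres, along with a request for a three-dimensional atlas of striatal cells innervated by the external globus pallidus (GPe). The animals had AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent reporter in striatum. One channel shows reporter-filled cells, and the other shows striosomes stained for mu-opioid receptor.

Some cells could have collected virus through their own axons in GPe. Recipients apparently predominate under these conditions, despite the enormous return pathway, but experience elsewhere is inconsistent, so I'll test that.

I'll pair striosomes with equal neighboring matrix volumes within reporter coverage and compute each rat's matrix share of cells. I also need brains with traced GPe terminals, which favor matrix, and brains with FluoroGold in GPe, which labels both compartments evenly. A strong shift toward the terminals justifies an atlas of putative recipients. Matching FluoroGold would suggest backward transport.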